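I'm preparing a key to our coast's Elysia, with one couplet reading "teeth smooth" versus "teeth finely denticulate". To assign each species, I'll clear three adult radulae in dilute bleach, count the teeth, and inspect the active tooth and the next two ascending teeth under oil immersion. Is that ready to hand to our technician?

One branch of your couplet asserts an absence, based on a brief look at one spot. A search limited in both reach and resolution can miss things that are there, so its mistakes pile up on the side of "none".

Your species would drift toward "smooth", and a reader who examined another tooth might key out the wrong name. An individual Elysia can possess both edges, even a smooth active tooth with a denticulate one far down the descending limb. How commonly, and why, is still unknown.

Revise the protocol first. Have your technician use scanning electron microscopy on every accessible, fully formed tooth of both limbs, with tilting, and list each by position as denticulate, smooth or unscorable. Describe mixed animals as "smooth or finely denticulate within one radula", and key their species on something else, such as the pericardium or dorsal sinuses.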